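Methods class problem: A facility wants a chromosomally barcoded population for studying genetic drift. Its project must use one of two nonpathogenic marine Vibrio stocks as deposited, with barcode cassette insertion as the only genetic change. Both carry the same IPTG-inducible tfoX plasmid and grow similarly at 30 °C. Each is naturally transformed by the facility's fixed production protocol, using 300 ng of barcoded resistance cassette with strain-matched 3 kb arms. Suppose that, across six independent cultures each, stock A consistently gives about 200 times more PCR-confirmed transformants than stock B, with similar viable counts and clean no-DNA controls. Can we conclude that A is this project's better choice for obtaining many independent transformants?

I need to decide whether more confirmed colonies means more independent insertion events under the conditions this project will use.

The most plausible way for the count to mislead me is that A's colonies are largely siblings, produced by division between transformation and plating. A 200-fold excess would require nearly eight extra doublings, however. The stocks grow similarly, follow the same protocol and give similar viable counts, so I can't reasonably attribute the gap to that. An occasional early jackpot would not repeat across six independent cultures either.

Could the colonies be false positives? Clean no-DNA controls argue against spontaneous resistance, and PCR confirms the cassette. Could the DNA supply cap diversity? With two 3 kb arms, the construct is roughly 7 kb, so 300 ng contains about forty billion molecules, far more than the likely number of transformants. The number of distinct barcodes could be lower, but that is a property of the library and gives me no reason to prefer B.

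I don't know why the stocks differ. B might secrete more nuclease, restrict incoming DNA or respond better to another induction schedule. That would matter if I were claiming a mechanism or ranking their best achievable competence. Here, though, the stocks must be used as deposited and the protocol is fixed, so any such handicap is part of the performance being compared. Strain-matched arms also remove unequal homology as an artifact.

The experiment measures what the facility needs under its actual production conditions, and I see little risk that the ranking is wrong. A is the better choice for obtaining many independent transformants, and I would go ahead with it as planned.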